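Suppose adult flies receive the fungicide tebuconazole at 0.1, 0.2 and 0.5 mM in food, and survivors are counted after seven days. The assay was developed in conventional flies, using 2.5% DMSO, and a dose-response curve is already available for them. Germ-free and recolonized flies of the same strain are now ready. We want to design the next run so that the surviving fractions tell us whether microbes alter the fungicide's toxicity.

A survivor must escape background, solvent and fungicide deaths. Assuming these act independently, survival is S = B × V × C, where each factor can depend on microbial condition.

Solvent-free food measures B, and vehicle food measures B × V. Hence C = S(dose)/S(vehicle).

At 2.5% DMSO, V can stay near one in conventional flies yet fall in germ-free flies, mimicking greater fungicide toxicity. As V shrinks, the ratio becomes unstable, and independence becomes doubtful in solvent-stressed animals. Measuring B repairs neither problem, so we must keep V near one by design.

Start at 0.25%. Stocks equal dose/0.0025, giving 40, 80 and 200 mM, added at 250 µL per 100 mL. Confirm dissolution before filtering, or lower the top dose. Because this level rests on one strain, pilot it against solvent-free food for seven days in germ-free flies of each sex.

Then run every condition, including conventional and recolonized, at that level with both controls. If S(vehicle)/S(solvent-free) falls clearly below one anywhere, reduce DMSO and repeat. Otherwise, compare C across conditions.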